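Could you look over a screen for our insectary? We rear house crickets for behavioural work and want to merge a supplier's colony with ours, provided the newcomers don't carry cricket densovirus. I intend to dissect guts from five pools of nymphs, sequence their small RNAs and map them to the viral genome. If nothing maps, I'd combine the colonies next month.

Viral small RNA counts reflect what a host makes from a virus, and they can be zero when virus is present. This is known for densovirus in a stock of cultured mosquito Mos55 cells, which can be RT-PCR-positive with an empty viral profile. Crickets may differ, but I would check before mixing animals.

1. Reserve total RNA from every pool and prepare untreated, DNase I-digested and RNase A-digested samples, since viral DNA can copurify.
2. Generate random-primed cDNA and amplify two stretches of the cricket virus and one host ribosomal protein gene. Add a known positive, a template-free blank and controls lacking reverse transcriptase.
3. Look for matching results from both stretches. Bands that survive DNase and require reverse transcriptase indicate transcripts. Bands that survive RNase indicate DNA, which you can also check in a DNA extract.
4. Log the sequencing separately, leaving pools without reads as undetermined until these results arrive.

Regard a confirmed positive pool as infected whatever maps, and keep the colonies apart unless all five pools test negative with working controls.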